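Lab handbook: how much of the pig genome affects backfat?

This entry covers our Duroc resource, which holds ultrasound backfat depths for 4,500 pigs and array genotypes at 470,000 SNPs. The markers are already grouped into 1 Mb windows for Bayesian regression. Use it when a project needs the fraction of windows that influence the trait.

Most people first estimate the fraction from every SNP. With so few pigs per marker, a common effect variance can admit almost all windows. Do this instead.

1. Keep about 50,000 evenly spaced SNPs, which leaves less room to fit noise.
2. Estimate the fraction with a common variance, because window-specific variances strand it near its initial value.
3. Check distant starts and simulated traits with known fractions, because recovery is unproven on real traits.
4. Restore all SNPs with the fraction fixed at its posterior mean, so it cannot climb.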